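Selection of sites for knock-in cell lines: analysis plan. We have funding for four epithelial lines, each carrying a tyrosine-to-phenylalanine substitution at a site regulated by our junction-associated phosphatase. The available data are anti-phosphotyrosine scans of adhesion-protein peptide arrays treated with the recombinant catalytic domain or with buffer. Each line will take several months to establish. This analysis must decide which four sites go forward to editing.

Commit a cell line to a site only after its peptide has yielded dephosphorylated product in solution. The darkest spots could be those where the catalytic domain clings and shuts out the antibody, or where a contaminant acts. Choosing on signal alone could spend months on sites the enzyme never turns over.

1. Build the shortlist from arrays given buffer, active domain, or the same concentration of a catalytically dead version. Compute 1 − (treated signal / buffer signal) wherever buffer staining is strong. Dead protein can generate more hits than active protein. Keep sites common to both under review, since cysteine mutants can trap their substrates.
2. Check that shortlisted spots are protected by 100 µM orthovanadate and, in another incubation, by 600 µM free phosphopeptide. Count this as supporting evidence only, because occupying the active site can prevent binding as well as hydrolysis.
3. Locate retained protein with an antibody that recognizes the catalytic domain, and flag shortlisted spots that stain.
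4. Pass enzyme and buffer slides through 6 M urea and then 3 M urea, 20 minutes apiece, and rinse in water before detecting phosphotyrosine. Set aside sites whose signal comes back. Advance those that remain dark.
5. Apply the deciding test to soluble peptides for the leading sites, alongside a known substrate and a non-hit drawn at random. Quench a time series with 1% trifluoroacetic acid and measure starting material and product by HPLC. Require product from the candidate and the known substrate, with none from the non-hit.
6. Rank confirmed sites by kcat/KM, fitting initial rates to v = kcat[E][S]/(KM + [S]) over concentrations bracketing KM. If all are far less efficient than substrates of related phosphatases, postpone editing and test non-protein compounds suggested by structural similarity.

Up to four confirmed sites will proceed. Whether the phosphatase regulates them in cells will still need testing.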